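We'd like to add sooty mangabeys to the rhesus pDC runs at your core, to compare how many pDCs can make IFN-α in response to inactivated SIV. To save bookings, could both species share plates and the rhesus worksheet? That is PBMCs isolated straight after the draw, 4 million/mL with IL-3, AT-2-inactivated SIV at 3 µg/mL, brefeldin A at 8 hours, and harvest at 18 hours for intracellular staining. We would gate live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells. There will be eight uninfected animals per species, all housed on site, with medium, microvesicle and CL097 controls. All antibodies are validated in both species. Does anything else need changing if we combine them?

Fewer IFN-α-positive pDCs in mangabeys would be an appealing result, given how well they tolerate SIV, so I want to know what else could produce it. Fresh cells from animals on site remove shipping and freezing, uninfected donors remove chronic infection, and validated antibodies make a staining failure unlikely. Microvesicles cover contaminants of the virus preparation, while shared plates help by exposing both species to the same handling.

The clock is less well covered. Brefeldin traps only what cells make after it is added, so this worksheet counts pDCs producing between 8 and 18 hours. A cell that responds strongly at four hours and then stops will have secreted its interferon and score negative. If mangabey cells start or shut down earlier, equal numbers of responders would look like a deficit. I don't know that their timing differs, but a schedule established in rhesus cannot exclude it. CL097 won't settle this, because a soluble agonist acts quickly and its response may be largely over by eight hours.

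Equal percentages could mislead for the same reason, if one species had a larger early wave that went unseen. Simply adding brefeldin at the start is no remedy, since it can interfere with virus sensing and the interferon feedback that recruits more cells.

The virus also matters, because uptake depends on envelope binding to CD4, and a macaque-adapted strain may engage mangabey cells differently. That would still be a real difference in response to this preparation, so it limits how widely the result applies without invalidating the count. Missing early producers would undermine the count itself.

I would share the plates, but first compare the existing window with brefeldin at about 3 hours and harvest at 8, using two or three animals per species and the same controls. If the early window adds little for SIV in either species, keep the rhesus worksheet. If it reveals substantial production or changes the species comparison, carry both windows through all sixteen animals and report them separately.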